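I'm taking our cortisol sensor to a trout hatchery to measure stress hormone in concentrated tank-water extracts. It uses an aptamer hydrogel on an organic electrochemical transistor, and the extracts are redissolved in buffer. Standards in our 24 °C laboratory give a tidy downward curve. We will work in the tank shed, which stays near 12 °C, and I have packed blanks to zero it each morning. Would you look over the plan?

Blanks alone will not make that curve transferable. Cortisol has no charge, so your signal depends on how the aptamer refolds upon binding. Cooling changes its resting conformation and may cancel or flip the response even though cortisol still binds. Behavior this cold is poorly characterized, so run standards at 9, 12, 15, 18 and 24 °C before leaving. Fit signed changes to S = Smax·c/(K + c), and obtain concentrations c from the shed-temperature fit. If the response fades near 12 °C, thermostat the sensor and samples where it is strong, and calibrate there.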